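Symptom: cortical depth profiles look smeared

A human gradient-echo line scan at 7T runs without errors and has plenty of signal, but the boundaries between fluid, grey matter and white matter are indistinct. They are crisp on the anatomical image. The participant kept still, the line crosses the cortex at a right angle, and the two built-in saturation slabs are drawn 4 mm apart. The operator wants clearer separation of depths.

Most people first increase readout resolution, but that cannot remove tissue contributing through the slabs' soft edges. Enable phase encoding at unchanged timing and measure the line's actual width. From +4 mm or slightly wider, close the gap progressively, comparing centre intensity with an unsaturated image. Depending on the system, reaching 7–9 mm may take no adjustment or may require overlap. Stop before the centre becomes too weak, since tightening suppresses it too. If you need about 4 mm, program two thin, sharp bands beside the line and two thick ones farther out.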